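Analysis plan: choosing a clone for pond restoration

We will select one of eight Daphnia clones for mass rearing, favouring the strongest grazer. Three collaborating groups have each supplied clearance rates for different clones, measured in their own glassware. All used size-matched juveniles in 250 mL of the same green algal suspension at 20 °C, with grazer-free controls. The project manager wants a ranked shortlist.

Before ranking, we will calculate each assay's ratio of water depth to internal diameter. Daphnia swim more slowly and graze less in taller, narrower water of equal volume, so a simple ranking could reward whichever clone had the widest dish. Normal oxygen and matching control counts do not exclude this. We will rank clones only within matching ratios, then retest each group's leaders together in one geometry before choosing. Where clone and ratio change together, these records cannot separate their effects, and we will apply no assumed correction.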